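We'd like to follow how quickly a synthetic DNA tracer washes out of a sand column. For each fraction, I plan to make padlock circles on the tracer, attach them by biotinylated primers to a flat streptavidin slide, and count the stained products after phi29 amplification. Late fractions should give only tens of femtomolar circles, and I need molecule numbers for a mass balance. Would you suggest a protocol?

Your mass balance needs each captured circle to register once. In unmodified phi29 buffer, products can lie spread out, dim and broken into several peaks, which makes the tally unreliable. This is known on one make of streptavidin slide and is a risk on yours.

After two hours of capture from liquid at 37 °C, amplify with 15% PEG 4000, which can give close to one bright, round spot per circle retained. Use 40 µl of phi29 buffer, 0.25 mM dNTPs and 8 units of enzyme for two hours at 37 °C. Don't substitute compaction oligonucleotides, because you can end up with far fewer spots.

Before spending your fractions, try 100 fM circles in duplicate with and without PEG, plus a blank. Compare raw images at matching settings, and explore 10% to 20% if PEG improves them.

Next, count a dilution series against captured circles, estimated as input minus unbound by digital PCR over the ligation junction. Measure ligation losses separately with known tracer amounts. Enter your counts in the mass balance only after applying those corrections.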